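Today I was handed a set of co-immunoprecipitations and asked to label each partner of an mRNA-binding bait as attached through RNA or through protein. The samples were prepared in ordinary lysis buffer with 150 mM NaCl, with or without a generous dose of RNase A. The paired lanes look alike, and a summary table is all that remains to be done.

I cannot fill in the table yet, because densely packed particles can protect their RNA at this ionic strength. I will digest with 100 µg/mL RNase A at 150, 450 and 600 mM NaCl, aiming to loosen them, and include a mock digest at every level. Then I will immunoprecipitate and divide each bait-normalized partner signal by its mock value. Enzyme-dependent loss at elevated salt earns the label "RNA-bridged." Survival throughout earns "probably protein-mediated." Wherever the mock loses the partner too, I have learned nothing about RNA.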